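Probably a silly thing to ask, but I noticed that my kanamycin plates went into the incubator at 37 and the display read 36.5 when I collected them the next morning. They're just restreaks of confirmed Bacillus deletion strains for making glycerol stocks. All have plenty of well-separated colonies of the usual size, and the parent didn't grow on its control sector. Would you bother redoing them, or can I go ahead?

Go ahead, there's no need to redo them. Half a degree is within normal incubator fluctuation and makes no practical difference to Bacillus or to kanamycin selection. Normal colonies and a blank parent sector show that the plates did their job.

For the stocks, pick one well-separated colony per strain into LB with your usual kanamycin concentration and grow to mid or late exponential phase. Mix with sterile glycerol to a final 15 to 20% and freeze at -80 °C, ideally with a duplicate in a separate box. Pick while the plates are fresh, since Bacillus subtilis in particular survives poorly on plates in the fridge.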